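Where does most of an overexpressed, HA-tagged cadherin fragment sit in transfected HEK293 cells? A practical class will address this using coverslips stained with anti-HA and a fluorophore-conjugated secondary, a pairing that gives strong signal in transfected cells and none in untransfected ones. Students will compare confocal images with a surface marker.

**1. When does such staining mislead?**

It misleads when a relevant pool is undetectable, as with cell-body Cdh23 in whole zebrafish larvae. Blank wild-type cell bodies cannot reveal loss, so that pool needs biotinylated secondary, avidin-biotin-peroxidase complex and fluorescent tyramide.

**2. Does that apply here?**

No. The question concerns the bulk of a protein that already stains strongly and specifically.

**3. How should the class proceed?**

They should keep the conjugated secondary, image without saturation, and score the main signal as surface or internal against the marker.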